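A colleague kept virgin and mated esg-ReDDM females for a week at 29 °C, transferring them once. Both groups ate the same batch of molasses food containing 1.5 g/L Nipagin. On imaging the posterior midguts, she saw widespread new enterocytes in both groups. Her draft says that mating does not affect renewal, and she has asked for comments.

The conclusion is premature, because unstressed virgins should replace few enterocytes in a week. Their food can develop microbial slime despite preservatives, probably because no larvae disturb it. The resulting stress raises control renewal and can hide the mating response. She should inspect virgin vials daily for a glossy film. If she finds it, she should repeat with both groups on 3 g/L Nipagin, with matched solvent and transfers every one or two days, alongside the original conditions. That dose is empirical, so she must confirm clean surfaces, healthy flies and low virgin renewal before trusting a null.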